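Read hastily, vessel genes in a sample of sorted heart-lining cells suggest that the lining expresses them strongly. In fact, the sorting markers CD31 and CD144 also capture blood-vessel cells, so the profile describes a mixture of the two.

Similarly, finding the transcription factor Jun-D among purified mitochondria suggests stray nuclei. But some cells keep Jun-D in their mitochondria as well, and further spinning merely wastes the sample. In each case, a label found on the target is mistaken for one found nowhere else.

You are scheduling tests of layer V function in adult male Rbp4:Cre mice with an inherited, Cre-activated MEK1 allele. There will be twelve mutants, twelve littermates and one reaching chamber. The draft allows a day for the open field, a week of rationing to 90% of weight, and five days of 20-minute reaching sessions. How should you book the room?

The timetable presumes that a single genetic label confines the change to the brain. When labels are shared, unintended cells come along, and their properties are assigned to the target.

| Label | Intended target | Also included |
|---|---|---|
| CD31 and CD144 | Heart lining | Vessels |
| Jun-D | Nuclei | Mitochondria |
| Rbp4:Cre | Layer V | Liver |

Cre differs in altering what it marks, so you risk losing animals as well as overstating a cortical deficit. Because this driver recombines in liver, MEK1 mutants have enlarged livers. They can also fall ill and die under conventional restriction, so rebuild the schedule:

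- Allow time to check liver weight and recombination in a few animals.
- Replace the rationing week with free feeding and home-cage sucrose pellets, then add two days of habituation and two of shaping.
- Book one 5-minute session per mouse daily, staggering chow removal so that all get the same fast of 2–4 hours.
- Include daily health checks.
- Keep the open field, but treat shorter distances as potentially systemic.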